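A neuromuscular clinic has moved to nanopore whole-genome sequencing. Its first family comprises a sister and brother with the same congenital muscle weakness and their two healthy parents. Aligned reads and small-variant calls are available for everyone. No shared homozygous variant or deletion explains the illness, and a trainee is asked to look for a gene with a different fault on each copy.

Nanopore reads often misjudge homopolymer length, so a carrier parent can be reported as homozygous reference.

**Whose variants should define the candidate list?**

Use the siblings' variants, taking any gene with two shared, rare, heterozygous coding or splice-region changes. Demanding parental calls would discard true pairs unnoticed.

**What are the parents' genotypes for?**

They serve afterward to phase and rank pairs, favoring one allele from each side.

**What if neither parent has a call for one allele?**

Keep it while you examine their reads. A pattern matching the children's supports transmission, whereas sparse coverage leaves the question open.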